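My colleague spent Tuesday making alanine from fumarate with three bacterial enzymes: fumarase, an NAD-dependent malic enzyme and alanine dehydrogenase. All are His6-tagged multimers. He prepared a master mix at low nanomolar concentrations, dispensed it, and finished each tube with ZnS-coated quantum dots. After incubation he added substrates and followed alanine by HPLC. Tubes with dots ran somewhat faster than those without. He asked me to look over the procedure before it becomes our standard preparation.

The free-enzyme control is useful, but I would reconsider the master mix. These proteins carry several tags apiece and tie the dots into clusters with little chance to rearrange. When all three arrive together, nothing encourages consecutive enzymes to settle beside one another. Introducing them in the order they act generally yields higher flux, whereas the opposite order does worse than a master mix. Neighbor placement is only the likely explanation, and experience elsewhere is mixed, so he should verify the gain as follows.

1. Start with all the dots in buffer. Gently mix in fumarase, then malic enzyme, then alanine dehydrogenase, allowing 10 minutes after each.
2. Alongside, add a third of the dots, fumarase, another third, malic enzyme, the last third and the dehydrogenase, all 10 minutes apart. With quantum dots this is the strongest candidate, probably because late enzymes find unoccupied surface.
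3. Retain his original preparation and the dot-free tubes, matching enzyme concentrations throughout.
4. Use one final incubation time, then add fumarate, ammonium and cofactors. Run triplicates off the shaker and sample early, when channeling matters most. Keep whichever is fastest.
5. Increase the dots over a broad range without changing the enzymes. Larger clusters can give several times more product.
6. Set the enzyme proportions from a simulation using constants measured on dots, as soluble values may no longer apply.

To learn whether the improvement reflects channeling, he should also load each enzyme on its own dots and pool them immediately before the assay. That sample should be slower. His present comparison cannot distinguish channeling from an individual enzyme simply working faster when bound.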